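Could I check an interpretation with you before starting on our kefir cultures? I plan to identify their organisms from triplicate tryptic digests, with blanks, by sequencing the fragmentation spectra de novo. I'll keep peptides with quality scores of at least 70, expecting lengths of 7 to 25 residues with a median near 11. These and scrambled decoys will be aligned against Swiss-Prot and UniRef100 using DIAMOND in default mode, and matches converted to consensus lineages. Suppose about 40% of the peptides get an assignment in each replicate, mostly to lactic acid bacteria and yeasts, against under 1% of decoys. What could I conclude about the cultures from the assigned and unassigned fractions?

What catches my eye is a median length of 11 residues going into DIAMOND's default mode. Those settings are meant for much longer sequences. DIAMOND needs a spaced seed match before it attempts an alignment, and the default seeds span as much as or more than many of your peptides. Even a perfect 11-residue match scores only roughly 25 to 30 bits, which would generally fail the default E-value cutoff against a database as large as UniRef100.

Would that affect enough peptides to matter? If nearly all were long, I'd let it go, but half of yours are about 11 residues or shorter. That could explain much of the unassigned 60%, even with exact matches in the database. In fact, I'd be surprised if you reached 40%. Sequencing errors will add further losses. Your triplicates all share this bias, and the decoys only tell you about false matches, so neither would expose it.

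With clean blanks, then, you could conclude that lactic acid bacteria and yeasts are present and dominate the assigned, mostly longer, peptides. You couldn't read the unassigned fraction as novel organisms or gaps in the databases, or rule out minor members.

I'd rerun with shorter seeds, a short-peptide matrix such as PAM30 and a score cutoff set against the decoys. Include known kefir peptides of matching lengths, and see how many come back before interpreting what remains unassigned.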